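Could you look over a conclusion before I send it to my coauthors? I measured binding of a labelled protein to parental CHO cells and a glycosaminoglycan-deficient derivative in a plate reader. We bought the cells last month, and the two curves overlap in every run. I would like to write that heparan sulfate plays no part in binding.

First, stain both lines for heparan sulfate with antibody 10E4 at the passage you assay, and inspect live-cell flow histograms against a secondary-only control. Recently purchased mutants can contain positive cells that dominate within weeks, which a plate reader cannot reveal. If nine in ten cells bind like the parent, just a tenth of the real difference survives.

Should you find a positive subpopulation, subclone at 0.5–1 cell per well and repeat binding on a verified negative clone and a positive sibling. Until you have checked, describe the overlapping curves as inconclusive.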